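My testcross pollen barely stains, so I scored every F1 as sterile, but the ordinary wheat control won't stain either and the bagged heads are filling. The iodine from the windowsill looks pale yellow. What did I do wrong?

Your iodine has almost certainly lost its strength on the windowsill, as it should be dark reddish brown. Discard those scores, because heads that fill after being bagged before flowering had working pollen.

Dissolve 2 g of potassium iodide in about 5 mL of water, dissolve 1 g of iodine in that, and make up to 100 mL. Store it tightly capped in amber glass in a cupboard. A drop should turn cornstarch blue-black.

Try the ordinary wheat first, using yellow anthers just before they shed, since young pollen has little starch. Then rescore about 200 grains per F1 plant from late tillers, counting plump, uniformly dark ones as fertile.

If flowering is over, count seeds per spikelet on the bagged heads, which is the better measure of restoration anyway.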